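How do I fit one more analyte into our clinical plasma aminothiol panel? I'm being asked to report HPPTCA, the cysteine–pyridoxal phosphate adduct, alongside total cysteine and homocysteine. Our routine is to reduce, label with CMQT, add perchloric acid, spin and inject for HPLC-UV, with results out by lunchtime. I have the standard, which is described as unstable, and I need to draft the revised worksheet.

The word "unstable" tempts me to work faster, but it describes unlabelled HPPTCA. The labelled peak actually increases for some five hours at room temperature after precipitation, and then keeps for at least 48 hours. Our lunchtime routine would miss much of it, and our cysteine controls would look fine because they hardly alter.

Reduction, the five-minute CMQT step at pH 7.4 and the acid addition can all stay. Between the acid and the centrifuge, I need a new line: leave at room temperature for five hours. That must cover calibrators too, since running them early would overstate patients' results. Tubes acidified at ten can be spun at three and run overnight in the uncooled autosampler.

Could we spin first and wait in vials? The peak does seem to develop in supernatant, but its rate there isn't established. I'd have to split an HPPTCA-spiked plasma between both versions, treating a shortfall beyond normal assay variation as lost signal.

I'll write the worksheet with the hold before the spin, and offer HPPTCA as a next-morning result.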